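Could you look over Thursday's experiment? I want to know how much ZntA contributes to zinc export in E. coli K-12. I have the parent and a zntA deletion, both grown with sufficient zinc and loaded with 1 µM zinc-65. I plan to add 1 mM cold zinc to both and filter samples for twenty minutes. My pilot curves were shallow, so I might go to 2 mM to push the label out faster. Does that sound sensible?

First find the zinc concentration that halves each strain's growth (IC50), because your mutant may tolerate far less than its parent. Chase at about a tenth of each value, still well above the tracer, and include neighboring doses. Cold zinc enters cells, and near the IC50 it can inhibit them or dilute internal label, so going higher could flatten your curves. Measure total cellular zinc by ICP-MS before and after, since counts cannot show this. The effect is not established for every strain, but if label loss slows while zinc soars, lower the dose before crediting ZntA with the difference.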